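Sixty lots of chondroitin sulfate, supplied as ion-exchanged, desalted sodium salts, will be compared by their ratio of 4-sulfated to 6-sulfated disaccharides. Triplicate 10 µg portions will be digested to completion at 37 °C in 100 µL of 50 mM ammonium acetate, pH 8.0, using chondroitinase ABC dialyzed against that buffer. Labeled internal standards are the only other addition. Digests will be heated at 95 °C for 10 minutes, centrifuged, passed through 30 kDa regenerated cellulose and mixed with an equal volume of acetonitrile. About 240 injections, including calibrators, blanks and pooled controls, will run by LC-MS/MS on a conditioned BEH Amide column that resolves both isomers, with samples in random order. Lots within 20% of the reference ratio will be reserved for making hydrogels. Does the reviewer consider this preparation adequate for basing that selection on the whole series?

Over 240 injections, the main threat is something in the samples that accumulates on the column or ion source and changes the response of one isomer relative to the other. Nonvolatile salt is the usual candidate. Here, 10 µg of chondroitin sulfate is about 20 nmol of disaccharide, carrying about 40 nmol of sodium. That gives 0.4 mM sodium in the digest, against 50 mM volatile ammonium acetate, and only about a nanomole in a 5 µL injection. The lots are desalted and the enzyme is dialyzed, so there is no larger hidden source. Such a load is unlikely to shift retention or foul the source appreciably.

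Protein is similarly well handled. Chondroitinase ABC is roughly 100 kDa, so whatever escapes heating and centrifugation should stay above a 30 kDa membrane. The disaccharides, at about 500 Da, pass freely, and two isomers of equal mass and charge have little reason to bind differently to regenerated cellulose. The enzyme's preference for one sulfation pattern would matter in a partial digest, but these go to completion. Brief heating at mildly alkaline pH may degrade a little product, though the reference receives the same treatment and only unequal losses would move the ratio.

The injected solution is 50% acetonitrile, which is a stronger eluent than the usual starting mobile phase on an amide column and could broaden peaks at large volumes. However, total disaccharide is near 100 µM, so a very small injection supplies ample signal, and the column is known to resolve the pair.

Any remaining drift is largely corrected by the labeled standards, spread across lots by randomization and made visible by the pooled controls. Triplicate ratios should be repeatable to within several percent, comfortably inside a 20% window, although a lot lying almost on the boundary will be a close call under any method.

The reviewer considers the preparation adequate, with good confidence, for selecting lots from the whole series. It should proceed as written, since further cleanup would add losses without removing any substantial contaminant.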